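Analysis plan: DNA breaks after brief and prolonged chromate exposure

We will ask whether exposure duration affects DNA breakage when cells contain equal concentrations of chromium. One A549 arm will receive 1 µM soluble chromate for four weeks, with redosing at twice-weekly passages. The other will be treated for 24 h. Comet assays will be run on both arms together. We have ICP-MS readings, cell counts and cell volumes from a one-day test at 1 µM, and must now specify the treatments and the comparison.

A hasty analysis could credit exposure duration with a difference in breakage that really reflects unequal chromium. Assuming constant uptake and daily doubling puts the chronic plateau at twice the one-day burden, which would suggest a 2 µM acute treatment. Passaged A549 cells can instead settle near one third of the one-day burden, even with redosing and slower growth. The acute arm would then hold about six times too much chromium. We will therefore measure the chronic burden first and fit the acute dose to it.

1. We will pilot the chronic arm for two weeks, measuring weekly to confirm a plateau. Harvest density, medium volume and time since dosing will be fixed.
2. We will calculate intracellular concentration as chromium amount / (cell number × mean cell volume) and subtract untreated background. Standards will centre on the digest equivalent of 90 µM and span about 20–400 µM.
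3. We will estimate the acute dose as test dose × chronic burden / acute test burden. A burden ratio near one third would suggest about 0.35 µM.
4. We will test 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 h at the chronic harvest density, then interpolate the final dose. Proportional uptake is unconfirmed at these low doses, and equalising density may narrow the gap.
5. We will verify the match in sister cultures at the comet harvest. Chronic samples taken one day after feeding and just before the next feed will check for missed peaks, and spent medium will be assayed for depletion.
6. We will compare tail DNA, relative to each arm's untreated control, across independent experiments. We will describe the comparison as being at equal burden only if the sister cultures agree.

The expected ratio rests on limited evidence from one cell line, and its cause is unresolved. Our own measurements will determine the dose.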